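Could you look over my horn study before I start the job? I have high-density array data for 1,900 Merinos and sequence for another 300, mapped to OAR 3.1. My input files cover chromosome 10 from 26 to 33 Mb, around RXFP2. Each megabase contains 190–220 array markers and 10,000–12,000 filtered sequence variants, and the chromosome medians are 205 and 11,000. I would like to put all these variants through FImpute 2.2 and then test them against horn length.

Go ahead with all of them. FImpute can abort or impute badly where a surplus of sequence variants coincides with a shortage of array markers, as at 70–74 Mb on this chromosome. Your files stop well short of that interval, and both counts stay near their medians throughout, so nothing needs cutting.

Match the allele coding between datasets and run the segment intact. Check accuracy as usual by withholding sequenced Merinos, masking them to the array and comparing imputed with true genotypes. Then test horn length, allowing for sex, age and relatedness.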